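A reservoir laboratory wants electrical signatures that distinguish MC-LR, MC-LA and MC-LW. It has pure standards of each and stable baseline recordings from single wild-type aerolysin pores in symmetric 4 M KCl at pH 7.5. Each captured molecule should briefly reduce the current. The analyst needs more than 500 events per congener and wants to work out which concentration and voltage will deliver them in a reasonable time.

The usual choice is micromolar loading, on the assumption that more molecules give more events. That ignores the time each molecule occupies the pore.

Let c be concentration, k the capture constant and τ the mean dwell time. One cycle consists of a wait averaging 1/(kc) and a blockade averaging τ, so the counted rate is

R = 1/[1/(kc) + τ] = kc/(1 + kcτ).

Aerolysin captures microcystins efficiently, and τ can reach hundreds of milliseconds. Raising c therefore soon brings diminishing returns, because R cannot exceed 1/τ. Even this model is optimistic. Excess analyte creates two-level blockades that often never clear, reducing the count and obscuring the depth that identifies the congener. Their mechanism is unsettled.

Both c and τ must therefore stay small. Use 50 nM MC-LR or MC-LA and at most 25 nM MC-LW in cis. Record all three at 160 mV to shorten MC-LW's stay. These values rest on limited evidence, so inspect the trace. Dilute if events step or stick, and record longer if they are clean but rare.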